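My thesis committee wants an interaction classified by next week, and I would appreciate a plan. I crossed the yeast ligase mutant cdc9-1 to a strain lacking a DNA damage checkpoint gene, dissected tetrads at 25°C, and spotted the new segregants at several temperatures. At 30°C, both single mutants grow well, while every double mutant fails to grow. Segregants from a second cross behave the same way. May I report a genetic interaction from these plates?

You may report a negative interaction. Ligase abundance becomes the first question when a double mutant does better than expected, because selection can yield cells that have regained the unstable enzyme. Your doubles do worse than either parent, which regained ligase would not explain, so this classification needs no immunoblot.

Proceed with the standard figure. Spot equal cell numbers of all four genotypes in tenfold dilutions, photograph the 25°C and 30°C plates after equal incubation, and include segregants from both crosses. Describe the result as a synthetic growth defect at 30°C.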